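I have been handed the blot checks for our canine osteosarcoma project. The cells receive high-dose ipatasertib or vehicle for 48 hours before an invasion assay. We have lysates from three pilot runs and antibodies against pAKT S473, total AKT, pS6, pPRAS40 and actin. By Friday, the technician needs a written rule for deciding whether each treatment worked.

My instinct is to demand constant total AKT, but ipatasertib is ATP-competitive, and prolonged exposure to such drugs can deplete AKT itself. I could end up rejecting successful treatments. I'll divide each band by actin, then by the matching vehicle value, and pass runs with reduced pS6 and pPRAS40 and even actin. Lower total AKT will be allowed but never required, especially as I don't know how these dog cells respond. Although pAKT usually rises, it can fall, so I'll fix its direction and my cutoffs from the pilots before we measure invasion.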